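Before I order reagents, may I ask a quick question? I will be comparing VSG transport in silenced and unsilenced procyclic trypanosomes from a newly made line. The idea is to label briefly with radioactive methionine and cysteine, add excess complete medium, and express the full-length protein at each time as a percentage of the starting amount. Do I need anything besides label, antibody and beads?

Order cycloheximide too, and put it in the chase medium before that touches the cells. Excess medium alone sometimes lets these lines incorporate label for up to another half hour. Your starting amount would then be too small, and transport would seem sluggish.

Support for this is limited, so check both cultures over the first 30 minutes, with and without inhibitor. Track intact VSG plus the fragment in the medium. Should that total rise untreated, give both cultures the least drug that stops it, trying 10–100 µg/mL. Should it hold constant, dilution is enough.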